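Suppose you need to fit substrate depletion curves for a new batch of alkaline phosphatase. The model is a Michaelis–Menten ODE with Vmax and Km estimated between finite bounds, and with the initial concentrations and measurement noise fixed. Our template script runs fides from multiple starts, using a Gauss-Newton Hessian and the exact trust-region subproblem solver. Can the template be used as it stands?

1. Count the fitted parameters before changing anything. In poorly identifiable biochemical models with about ten to a hundred of them, fides with Gauss-Newton or SR1 usually earns fewer successes per gradient evaluation from exact steps than from steps restricted to the gradient–Newton plane. Findings vary among labs, so those models call for a check from shared starts.
2. Note that this fit estimates only Vmax and Km. Two independent directions already span its whole parameter space, so restricting the step to their plane poses the same subproblem. A solver comparison has nothing useful to decide here.
3. Confirm that the bounds cover all plausible values of both constants, because the optimizer cannot find a fit that lies outside them.
4. Spread the starts across that range, and plan to accept runs ending within two negative log-likelihood units of the lowest value. Repeated arrival there shows that the answer does not hang on one initial guess.
5. Run the template with its exact solver, and report Vmax and Km from the best fit.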